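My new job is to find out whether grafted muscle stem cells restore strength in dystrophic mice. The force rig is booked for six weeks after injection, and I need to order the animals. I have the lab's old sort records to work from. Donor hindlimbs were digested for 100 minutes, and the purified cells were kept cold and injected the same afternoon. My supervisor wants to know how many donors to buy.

I should settle the isolation before ordering. Enzymatic release triggers p38 and JNK, so cells prepared the old way may engraft poorly and understate any benefit to strength. I will keep SB202190 (10 µM) and SP600125 (2.5 µM) present through to the collection tube, starting at dissection and using tenfold less for harvest and washes. I will also cut digestion to two 20-minute rounds, putting the first round's freed cells on ice with inhibitors straight away. Then I can divide the cells required by my pilot yield per donor.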